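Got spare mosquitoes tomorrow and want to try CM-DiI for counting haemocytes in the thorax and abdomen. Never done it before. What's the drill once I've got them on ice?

You inject the dye into live mosquitoes and let them warm up while it labels the haemocytes. Count the thorax and first abdominal segment intact, because cut flight muscle takes up CM-DiI and hides nearby cells, then fix and dissect for the rest. Keep the time on ice short, with them on a dish so they stay dry.

Make up 75 µM CM-DiI and about 0.75 mM Hoechst 33342 in PBS. For 20 µl, that's 1.5 µl of 1 mM CM-DiI, 1 µl of 10 mg/ml Hoechst and 17.5 µl of PBS. Mix it just before use and keep it dark, because the dye soon precipitates and clogs needles. With a fine glass needle, slowly inject 0.2 to 0.4 µl through the soft cuticle on the side of the thorax, using the lower end for small mosquitoes. Keep the puncture small and away from where you'll count. Give them 20 minutes in a humid cup at about 27°C so it circulates.

Chill them again and restrain them dorsal side up on a slide, wings aside, without squashing the thorax. Promptly image the thorax and first segment through the cuticle. You'll miss deep cells and those under dark cuticle, so treat that count as an index.

Then inject 0.2 to 0.4 µl of 16% formaldehyde with suitable fume extraction, and wait about ten minutes. Detach the abdomen. In PBS, cut along both sides to separate the dorsal and ventral walls, and lift out the gut and ovaries without scraping. Rinse gently, skip detergent, mount the inner faces towards the coverslip in aqueous medium, and image the same day.

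For both preparations, use the rhodamine and DAPI channels, taking stacks at 20x or 40x. Count red cells roughly 10 µm across, confirming nuclei where visible and recording each region separately. Expect clusters around the heart ostia, and exclude the much larger pericardial cells beside them. This measures sessile cells, so if you want circulating ones too, perfuse them onto a slide after the intact imaging and before fixing.

Start with about ten females, staggered in small batches, plus two without dye to show background. Practise on a few abdomens first, as they're much easier to learn on.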